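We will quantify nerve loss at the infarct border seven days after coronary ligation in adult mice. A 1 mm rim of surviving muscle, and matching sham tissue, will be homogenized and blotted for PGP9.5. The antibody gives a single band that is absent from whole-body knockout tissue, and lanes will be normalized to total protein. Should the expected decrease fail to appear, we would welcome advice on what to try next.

Most reviewers would query antibody cross-reaction, but the knockout control disposes of that. My concern is the step from the right protein to the right cell. A protein regarded as belonging to one lineage often turns up in others when a new organ or condition is examined, and their behavior is then ascribed to the first. The "astrocyte" gene Aldh1l1 is also active in Schwann cells of the tongue, so deletions driven by it can reach nerves thought to be spared.

Your rim consists largely of stressed cardiomyocytes, which increase their own PGP9.5 after infarction. The band could hold steady or climb as fibers die, and you would infer that the nerves survived.

PGP9.5 is UCHL1, and muscle supplies most of it even in healthy mouse myocardium. Neither group's blot measures innervation, so adding animals would not help. The next step should be microscopy, and you must set tissue aside for it before homogenizing. Co-stain PGP9.5 with cardiac troponin T and tyrosine hydroxylase. Threshold against myocytes in each group and accept only fiber-shaped profiles outside them, since whole-field intensity would repeat the error. Please make fiber area per myocardial area, averaged per heart, your primary endpoint.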